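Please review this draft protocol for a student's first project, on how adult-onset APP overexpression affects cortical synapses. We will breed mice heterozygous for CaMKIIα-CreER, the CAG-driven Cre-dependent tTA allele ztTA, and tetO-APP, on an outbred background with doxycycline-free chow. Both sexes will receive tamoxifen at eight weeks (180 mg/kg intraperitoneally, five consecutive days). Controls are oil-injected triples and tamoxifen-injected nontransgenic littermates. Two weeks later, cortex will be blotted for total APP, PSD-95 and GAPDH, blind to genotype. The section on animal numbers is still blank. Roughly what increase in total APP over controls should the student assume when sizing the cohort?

We need three things to happen before APP rises: tamoxifen must activate CreER, the recombined ztTA allele must make enough tTA, and tetO-APP must respond. Five days at this dose should recombine many excitatory cortical neurons. There is no doxycycline to clear, and APP turns over quickly, so two weeks should be enough to see expression. Leak would show up in our oil-injected triples.

We might then be tempted to borrow the severalfold overexpression of conventional CaMKIIα-tTA/tetO-APP mice. But those animals have a strong driver that engages the responder from early life. Ours depend on a single converter allele, probably supplying less tTA, and their tetO promoter will have sat idle for eight weeks. Integrated tetO promoters left inactive during development are prone to epigenetic silencing in neurons, and modest tTA levels are poorly placed to overcome it. We could thus achieve excellent recombination and still make almost no transgenic APP. Nothing in the draft shows that this combination remains inducible in adults.

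Our blot also includes endogenous APP from the whole cortex. If, for illustration, cells supplying 5% of that APP tripled their output, the total would rise only 10%, within ordinary blot variation, especially in outbred mice. Unchanged PSD-95 could then be read as evidence that adult APP spares synapses, when we had scarcely raised APP at all.

The extent of silencing in this particular line is an inference from how tetO transgenes behave, but the risk of failed induction is high enough that we should assume little or no increase, and we cannot size a synapse cohort on that. We should fill the blank with a pilot of three or four triples each for tamoxifen and oil at eight weeks, blotting with a transgene-specific antibody alongside total APP. The student's project should depend on this cross only if that pilot shows substantial overexpression.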